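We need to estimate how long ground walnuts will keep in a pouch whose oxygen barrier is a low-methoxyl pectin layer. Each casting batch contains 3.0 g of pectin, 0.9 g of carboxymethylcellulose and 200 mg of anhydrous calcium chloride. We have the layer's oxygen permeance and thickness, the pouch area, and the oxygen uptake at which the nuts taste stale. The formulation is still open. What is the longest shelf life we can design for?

The usual calculation takes the present permeance as fixed, overlooking its dependence on the calcium salt.

Work backward from the nuts. Oxygen-limited shelf life is approximately Q/(P × A × Δp), where Q is tolerable uptake, P is permeance, A is area and Δp is the oxygen partial pressure difference. P depends on the pectin network, whose calcium bridges require ionized carboxyls. Acid dissociation gives an ionized-to-protonated ratio of 10^(pH − 3.5), so the available fraction is 1/(1 + 10^(3.5 − pH)).

Chloride pulls the casting pH to about 3.5, making that fraction one half. Weakly basic acetate or propionate gives pH 4.4–4.8, making it roughly 0.9–0.95. This probably explains their lower permeance.

Therefore, keep your 1.8 mmol of calcium but supply it as 200 × 1.68 = 336 mg of anhydrous calcium propionate. Because laboratories disagree about the benefit, measure replicates of both formulations at storage humidity and compare permeance times thickness. Calculate shelf life from the better film's permeance at your design thickness, and provide moisture protection separately.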